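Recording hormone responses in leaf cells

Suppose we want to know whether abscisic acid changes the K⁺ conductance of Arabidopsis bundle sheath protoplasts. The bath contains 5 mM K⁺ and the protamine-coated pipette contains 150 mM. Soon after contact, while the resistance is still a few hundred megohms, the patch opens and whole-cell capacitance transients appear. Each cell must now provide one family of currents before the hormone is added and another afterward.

Hold the cell at a command of 0 mV, set before the pipette touches it. Holding near the K⁺ equilibrium potential seems natural, but when these protoplasts open before a gigaseal forms, sustained negative voltage often makes inward current grow until the cell is lost. At 0 mV, although K⁺ channels stay open, the current usually falls and steadies within ten minutes. Then apply brief test pulses, which may be strongly negative, resting at 0 mV for 20–30 seconds between them. This advice reflects one laboratory's experience, so watch drift and survival in your first cells.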